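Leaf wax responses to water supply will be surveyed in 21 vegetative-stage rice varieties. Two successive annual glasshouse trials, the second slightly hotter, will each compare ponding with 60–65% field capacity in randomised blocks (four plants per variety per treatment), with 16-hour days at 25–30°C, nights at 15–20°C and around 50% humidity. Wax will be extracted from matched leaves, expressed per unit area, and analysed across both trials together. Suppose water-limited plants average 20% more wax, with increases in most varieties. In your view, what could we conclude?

Let's start where the wax is made. A hotter second trial could change both baseline wax and the severity of water stress. However, each trial has its own randomised ponded controls, so a general year effect falls on both treatments. For pooling to mislead us about direction, the response would have to vanish or reverse in one year. With slightly more heat and the same watering targets, a modest change in size is much likelier, and we can see that by including trial and its interaction with treatment in the analysis.

Next we move the wax into solvent and divide by leaf area. Drier plants may make smaller leaves, so we could get 20% more wax per area from the same amount on about 17% less surface. That is possible, although wax is deposited as leaves grow, so a fixed amount per leaf is not the natural expectation. Our recorded areas will tell us how much size contributes, with any rolled leaves flattened for measurement. Either way, the surface really does carry more wax, and matching leaves limits differences due to age or position.

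So we can conclude that, compared with ponding, growth at 60–65% field capacity raises extractable leaf wax per unit area by about 20% on average in vegetative rice under these glasshouse conditions, and that most of the tested varieties share the response. Claiming that particular varieties respond more strongly needs support from the variety-by-treatment interaction. We have not yet shown faster wax synthesis, reduced water loss or better drought tolerance.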